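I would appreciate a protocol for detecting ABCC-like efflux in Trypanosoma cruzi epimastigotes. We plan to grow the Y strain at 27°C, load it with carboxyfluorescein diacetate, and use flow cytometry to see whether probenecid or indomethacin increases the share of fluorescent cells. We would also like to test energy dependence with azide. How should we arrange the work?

Move the loading and efflux steps to 37°C, even though the cells grow at 27°C. At the growth temperature, all three of your treatments push few cells into the retaining gate, and you could wrongly conclude that there is no transport. At 37°C, expect about a third to a half of the cells to shift, roughly three to eight times as many.

For the inhibitors, use 7.5 mM probenecid or 600 µM indomethacin, present from the start of loading to the end of efflux. Incubate for 30 minutes with 5 µM dye in glucose-containing RPMI, then for another 30 in dye-free RPMI.

For the energy test, first give 40 mM azide for 60 minutes in glucose-free PBS at the assay temperature. Keep both treated and control cells in PBS for loading and efflux.

Include a dead-cell stain with every warm treatment, and read an aliquot just after loading to separate altered loading from blocked export. Carry a parallel 27°C set to describe transport under growth conditions, gate each set on its own control, and use the 37°C set to decide whether efflux is detectable.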